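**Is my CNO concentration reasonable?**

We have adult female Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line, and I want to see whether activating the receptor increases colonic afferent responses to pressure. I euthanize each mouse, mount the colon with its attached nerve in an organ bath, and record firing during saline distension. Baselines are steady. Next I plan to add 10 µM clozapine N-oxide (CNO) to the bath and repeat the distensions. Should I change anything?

**Best answer**

Your plan is reasonable. The serious concern with females of this cross arises when CNO is given to the living animal. Systemic or intrathecal doses tolerated by males can cause respiratory distress or death, so work in intact females calls for confining the receptor to colonic afferents.

Your drug reaches only isolated tissue after euthanasia. There is no breathing to compromise, so use the mice you have, with ordinary bath application. A concentration of 10 µM is a common starting point in tissue preparations.

Record several reproducible distensions, apply vehicle, and repeat them. Then superfuse CNO and run the same pressure steps at the same intervals. Measure spontaneous firing separately from pressure-evoked firing, and hold temperature and flow constant. Include vehicle-only preparations to reveal drift and Cre-negative tissue to detect drug effects unrelated to the receptor. Treat the mouse as the experimental unit.

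When writing up, remember that some gut epithelial cells also express Piezo2. Describe any change as an effect of activating Piezo2-lineage cells in the preparation, since it may not be purely neuronal.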